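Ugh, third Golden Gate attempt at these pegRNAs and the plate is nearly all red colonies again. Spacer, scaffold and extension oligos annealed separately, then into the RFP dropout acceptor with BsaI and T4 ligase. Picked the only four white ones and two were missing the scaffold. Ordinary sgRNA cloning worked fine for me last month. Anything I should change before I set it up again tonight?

My best bet is missing 5' phosphates. Ordinary sgRNA cloning works without them because the vector supplies one at each junction, but the scaffold's junctions depend entirely on the oligos. Unless yours are already phosphorylated, treat all three duplexes with T4 PNK in ligase buffer for 30 minutes at 37 °C. Also check that the scaffold overhangs match both neighbours.

The red colonies are uncut or reclosed acceptor. Tonight, use fresh ligase buffer and about 1 µL of each 1 µM duplex, cycle between 37 and 16 °C, then finish with 15 minutes at 37 °C and 15 at 80 °C.

Alongside, run a BsaI-only digest on a gel. If RFP doesn't drop out, replace the enzyme. If it does, purify that backbone as your fallback. Sequence your other two whites too, as you may already have it.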